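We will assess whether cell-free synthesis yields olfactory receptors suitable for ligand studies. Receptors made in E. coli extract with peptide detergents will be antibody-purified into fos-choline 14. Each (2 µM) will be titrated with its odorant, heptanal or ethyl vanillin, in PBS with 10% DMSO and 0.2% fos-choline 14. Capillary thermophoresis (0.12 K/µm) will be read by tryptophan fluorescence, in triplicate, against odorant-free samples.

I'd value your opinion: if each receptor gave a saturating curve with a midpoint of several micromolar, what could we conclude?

I picture myself as the receptor, leaving the ribosome with peptide detergent covering my helices. I am caught on an antibody, washed into fos-choline 14 and eluted. That exchange and the subsequent wait are my hardest moments, because this detergent can keep me soluble even if I loosen. At roughly 5 mM it stays far above its critical micelle concentration, so I keep my coat when DMSO arrives. In the capillary I warm by several degrees for some seconds, which probably changes little. Some of my neighbours may be misfolded, but they would mostly dilute a pocket-dependent signal.

Could the odorant change my movement without entering my pocket? Several micromolar is about one molecule per thousand detergent molecules, or roughly one per ten micelles. That is too little to alter my coat or the solution appreciably, and partitioning should keep rising with dose instead of levelling off there.

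Both odorants are aldehydes, so I also wonder about my lysines. Schiff bases in water at these concentrations are generally weak and reversible, however, and are unlikely to saturate so early.

I would therefore conclude that each preparation very probably contains binding-competent receptor, supporting cell-free synthesis for ligand studies. The midpoints are apparent affinities, since 2 µM receptor can deplete ligand and micelles hold some of it. The curves would not establish the folded fraction, selectivity or signalling ability. A flat response from heat-denatured receptor, along with swapping the odorants, would strengthen the case for specific recognition.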